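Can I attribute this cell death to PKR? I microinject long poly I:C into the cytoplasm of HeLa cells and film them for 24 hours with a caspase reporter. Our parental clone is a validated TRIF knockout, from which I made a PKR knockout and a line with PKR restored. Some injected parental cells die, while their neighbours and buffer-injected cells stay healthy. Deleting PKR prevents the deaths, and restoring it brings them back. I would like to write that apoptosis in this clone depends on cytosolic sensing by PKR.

Yes, that reading is sound.

The claim would need more work in cells that can signal from endosomal TLR3. In ordinary HeLa cells, PKR stops translation, the short-lived caspase 8 inhibitor cFLIP runs down, and an otherwise mild endosomal signal turns deadly. This can happen even after cytoplasmic injection with quiet neighbours, so protection by a PKR knockout can conceal a second pathway.

Your lines all lack TRIF, however, and TLR3 needs that adaptor to signal. Any RNA that reached an endosome could not use this route. You therefore have no reason to add acidification blockers or combined stimulation experiments.

Go ahead with the usual analysis. Plot the cumulative fraction of injected cells that become caspase-positive in the parental, knockout and restored lines, each beside its buffer control. Treat independent injection sessions as your replicates, and show a blot confirming the loss and return of PKR. Then report PKR-dependent apoptosis in TRIF-deficient HeLa cells, keeping the background in the sentence so that readers know where the conclusion applies.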